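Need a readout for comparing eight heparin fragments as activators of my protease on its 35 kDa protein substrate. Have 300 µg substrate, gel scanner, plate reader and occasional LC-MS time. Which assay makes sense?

I would use SDS-PAGE with densitometry on the real substrate. Heparin often activates by bridging protease and substrate, so a short fluorogenic peptide could miss the effect or rank your fragments incorrectly. At 1 µg per lane, you have enough for the whole comparison.

- Spend about 30 µg on a pilot. Use substrate at 0.1 mg/mL (about 3 µM) and try protease at 3, 30 and 300 nM, with and without full-length heparin. Choose conditions that give roughly 30 to 50% cleavage in 30 minutes with heparin.
- Screen all eight fragments at 0.1, 1, 10 and 100 µM, in duplicate 10 µL reactions at one time point. With controls, that takes about 80 µg. The range matters because bridging can give a bell-shaped response, with excess heparin separating the partners.
- Run duplicate time courses at one shared concentration on the rising part of those curves, sampling at 0, 5, 15, 30 and 60 minutes. Including no-heparin and full-length heparin controls, this uses 100 µg and leaves about 90 µg for repeats.

Stop the reactions in hot SDS sample buffer, stain with colloidal Coomassie, and scan without saturation. Fit the loss of parent band to an exponential and report fold activation over the no-heparin rate. If cleavage is slight, product appearance is easier to measure. Include a no-protease lane and a common reference on each gel.

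Keep salt constant, since heparin binding is very sensitive to ionic strength. Compare fragments by molarity, but check the ranking by mass too if their lengths differ, as longer chains offer more binding sites.

Save the LC-MS for confirming the cleavage site with and without your best activator, removing the heparin first. If your substrate has a disordered tail, also check its intact mass after digestion with any fragment that looks inactive. A cofactor can change where a protease cuts, though heparin may not, and protein missing only about 2 kDa can merge with the parent band. If you find such a clip, put a single dye at the tip of that tail, remove free dye, and rank by loss of full-length fluorescence on a Tris-Tricine gel, keeping the front on to see the released peptide.

If the Coomassie bands are too faint, a fluorescent stain such as SYPRO Ruby lets you load about tenfold less. The plate reader is most useful as a follow-up, because faster cleavage of a small peptide would suggest direct allosteric activation of the protease.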